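This method is for choosing biocontrol candidates from agar cocultures with a fungal plant pathogen. Against the slow-growing ash dieback fungus, ranking inhibitory yeasts by pathogen colony size misses most of those that prevent regrowth on fresh medium. They inhibit growth by about a third, as do the others, and the strongest inhibitor can leave the pathogen fully viable. Yeasts that abolish regrowth of one strain also leave another largely viable.

The mismatch probably arises because some yeasts only slow growth, while others lyse mycelium after the colony has expanded. However, antagonist cells or inhibitors carried onto the fresh medium could mimic death.

Measure both inhibition and regrowth against at least two pathogen strains, with three plates per pairing. Include pathogen-only plates, and judge inhibition against a non-antagonistic isolate, which itself reduces this pathogen's growth by roughly 15–30%. For filamentous candidates, also pair the pathogen with itself, which nearly halves its growth.

Before controls reach the rim, calculate inhibition as 100 × (C − T)/C, where C and T are pathogen colony sizes alone and in coculture. One way to measure size is to use diameters for yeast pairings and, for filamentous pairings, the mean of three radii: one toward the neighbor and two at 45° to that line.

Then transfer an equal-sized plug of remaining pathogen mycelium from every plate to fresh medium. After two weeks, express regrowth as a percentage of the untreated control. Record whether the antagonist grows out, as filamentous ones usually do when pathogen regrowth is poor. Before calling zeros kills, confirm them with washed, antagonist-free mycelium or a viability stain of hyphae identifiable as the pathogen's.

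The mismatch holds for ash leaf yeasts and filamentous fungi already selected for inhibition, on potato dextrose agar with ash extract at 22°C. Replating is cheap, so include it with other pathogens and media too. Colony size is a good guide for fast-growing Cladosporium isolates that inhibit this pathogen almost completely, which also leave little or no regrowth. If confirmed killing tracks inhibition in your screen, or everything regrows normally, rank on inhibition above the non-antagonistic baseline.

Otherwise, check whether killing predicts protection by comparing killers with reversible inhibitors on plants. Verify identity and safety first, since some apparent killers belong to plant-pathogenic groups. The first selection rule to try is to favor candidates that abolish regrowth of one strain and inhibit the others. By default, keep both readouts for each strain and advance both kinds of candidate.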